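Read a sort from a recently injured mouse heart hastily, and you will call the dark fibroblasts inactive. Yet a fluorescent reporter for the activation protein αSMA misses most cells that already contain it, probably because fluorescence comes late. The comparison between bright and dark is diluted. Any tool that reaches only part of its target can shrink a real effect.

Now take a problem in development.

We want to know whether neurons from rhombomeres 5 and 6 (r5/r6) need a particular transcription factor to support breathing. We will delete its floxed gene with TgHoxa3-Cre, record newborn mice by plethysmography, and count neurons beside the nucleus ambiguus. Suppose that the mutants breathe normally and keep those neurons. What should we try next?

We would be treating a whole region as mutant on the strength of a driver's description. Spared cells keep working, just as the dark fibroblasts stay activated, and we could wrongly dismiss the gene. In the heart, a later harvest helps. Here the gap is in space, so waiting won't close it.

TgHoxa3-Cre recombines r5 and rostral r6 and leaves caudal r6 intact. Repeat the deletion with MafB-Cre, which takes in all of r6, and watch the pups from birth. Map both drivers with one reporter at embryonic day 11.5, using Egr2-Cre to locate r5's rear border. A defect with MafB-Cre alone points to caudal r6, provided that you exclude later Cre activity in neurons or microglia.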